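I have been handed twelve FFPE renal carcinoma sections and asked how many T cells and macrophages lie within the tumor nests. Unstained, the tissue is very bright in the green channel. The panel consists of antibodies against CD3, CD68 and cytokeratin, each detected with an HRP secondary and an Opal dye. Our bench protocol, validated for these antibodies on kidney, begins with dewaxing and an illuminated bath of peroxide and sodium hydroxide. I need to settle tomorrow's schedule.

A hasty plan would move that bath to the middle of the run, disrupting a validated protocol to protect a molecule I am not measuring. Bright kidney tissue and Opal dyes do remind me of RNAscope, where alkaline bleaching before hybridization weakens staining and can leave cells falsely negative. The likely explanation is that alkali damages the target RNA. In that assay I would wait until the probes and all three AMP reagents were on, then bleach before adding any HRP.

All three of my targets, however, are proteins detected by antibodies. Nothing has to hybridize, and degraded RNA would not change which cells stain for CD3. Peroxide can affect some epitopes, but these antibodies have already been validated with this treatment on this tissue. Bleaching at the start also keeps it well away from the fluorophores.

I will therefore follow the bench protocol as written. I will dewax, bleach, rinse well, and go through retrieval and the antibody cycles, taking along our usual positive tissue and a slide without primary antibody.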